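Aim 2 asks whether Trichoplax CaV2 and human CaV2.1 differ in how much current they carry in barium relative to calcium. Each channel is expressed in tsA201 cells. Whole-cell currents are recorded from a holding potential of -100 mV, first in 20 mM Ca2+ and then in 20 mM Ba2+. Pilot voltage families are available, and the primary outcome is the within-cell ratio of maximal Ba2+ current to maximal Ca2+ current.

Dividing the pilot amplitudes could suggest a species difference that depends on the protocol. Trichoplax Ba2+ currents decline with repeated pulses despite minute-long rests at -100 mV, distorting the curves and leaving an unstable ratio that can be roughly threefold higher than the stabilized one.

We will therefore analyze only new recordings in which 50 ms at -200 mV leads directly into every test step, which stops the decline. Both channels will receive this prepulse in both ions. Steps will span -50 to +80 mV, last 200 ms, and be separated by 30 s at -100 mV. We will select cells with about 100 pA of Ca2+ current to limit voltage error in Ba2+.

Quality control will track leak and peak amplitude over repeated +10 mV steps, with and without the prepulse. It should stabilize Trichoplax Ba2+ responses and leave the other conditions unchanged. Persistent decline will prompt a search for another cause.

Each ratio will use the maximum of each ion's own curve. We anticipate about 1.5 for Trichoplax, similar to the human channel.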